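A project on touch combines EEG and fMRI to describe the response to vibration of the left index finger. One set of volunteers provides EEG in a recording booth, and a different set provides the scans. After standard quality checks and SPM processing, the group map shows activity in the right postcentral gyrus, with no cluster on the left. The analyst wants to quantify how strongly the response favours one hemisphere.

A voxel's measured intensity is roughly its tissue signal S times a local sensitivity factor a. SPM retains it only while aS exceeds 80% of the global mean. EEG equipment inside the scanner can reduce a enough to leave real cortex untested. Here the scanned volunteers had no EEG, so there is no such reduction to undo, and the ordinary comparison applies. For each person, calculate d = R − L from the average contrast estimates in matching right and left postcentral regions. Test mean d against zero and report its confidence interval.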